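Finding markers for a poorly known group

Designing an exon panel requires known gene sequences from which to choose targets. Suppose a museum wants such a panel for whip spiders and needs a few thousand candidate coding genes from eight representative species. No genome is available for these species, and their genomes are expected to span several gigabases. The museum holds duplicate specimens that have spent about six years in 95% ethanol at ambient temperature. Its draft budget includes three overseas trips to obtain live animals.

Test the duplicates before paying for travel. Assuming that shelf storage has ruined their RNA may waste thousands of recoverable genes, since even broken transcripts assemble when their pieces overlap. With vouchers retained, blot and powder a few whole specimens over liquid nitrogen, including the oldest. Extract each in TRIzol with glycogen, starting from 900 µl and 8 µl and scaling for size. Sequence amplified cDNA from the best preparations and assemble the reads. True spiders can reach roughly 90% BUSCO recovery, but other arachnids need checking. Collect afresh only where repeated attempts fail.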